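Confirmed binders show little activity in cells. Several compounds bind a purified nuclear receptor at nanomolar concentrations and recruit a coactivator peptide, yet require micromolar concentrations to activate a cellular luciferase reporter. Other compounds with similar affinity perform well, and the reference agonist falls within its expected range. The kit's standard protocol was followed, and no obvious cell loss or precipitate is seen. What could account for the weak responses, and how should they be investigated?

The likeliest explanation is that too little free compound reaches the receptor. Your reference and other binders show that the reporter works, so I'd compare two or three weak compounds with a good one, considering these causes in order.

- Serum binding or loss to plastic can greatly reduce the free concentration, especially for lipophilic compounds. Compare curves in 0, 1 and 10% stripped serum over about six hours. A large, selective potency gain in low serum implicates binding. Make serial dilutions in DMSO to limit losses, and check whether the kit's medium already contains serum or albumin.

- Poor permeability or efflux is particularly likely for charged or polar compounds. A bidirectional Caco-2 or MDCK assay distinguishes them, while rescue by about 1 µM elacridar suggests P-gp or BCRP efflux. Another host cell may solve efflux, but poor entry usually needs a chemical change or prodrug.

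- Metabolism or chemical instability may remove compound during incubation. Measure parent by LC-MS at 0, 6 and 24 hours in medium with and without cells. If it disappears, shorten the exposure or replenish it.

- The compounds may activate the cellular receptor less effectively than the purified domain, since recruiting one peptide doesn't establish full agonism. Compare maximal recruitment with the reference, then titrate each compound against an EC80 of reference in cells. Inhibition at nanomolar concentrations suggests that it gets in but acts as an antagonist or weak partial agonist.

I'd start with the serum comparison and the competition experiment, since both use the assay you already have. Plotting the cellular to biochemical potency ratio against calculated logD is also worthwhile, as greasy outliers suggest binding and polar ones suggest poor entry. Include a constitutive luciferase control, because enzyme inhibition or mild toxicity can suppress signal without visible cell loss.

If those tests are inconclusive, measure cell-associated compound and an endogenous target gene. Potent induction of that gene would point to a limitation of the reporter construct.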